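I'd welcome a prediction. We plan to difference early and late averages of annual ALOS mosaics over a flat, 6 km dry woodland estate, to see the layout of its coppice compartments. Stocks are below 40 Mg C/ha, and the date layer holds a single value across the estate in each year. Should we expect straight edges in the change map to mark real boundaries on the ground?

Saturation needn't concern you, as your stocks are below the range where it sets in.

Straight edges do invite suspicion in any assembled image, because joins between separate acquisitions can imitate real borders. Regional ALOS change maps have such stripes, and moisture correction may leave them, probably partly because the provider has adjusted the paths. There, outlying path combinations need downweighting.

But a seam requires two acquisitions to meet within the map, and your estate is covered by just one each year. A wet day may shift the overall level, but it brings no join with it.

So yes, expect those edges to be real. Average each period in linear power, subtract, and outline the compartments from their contrast with their neighbours.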